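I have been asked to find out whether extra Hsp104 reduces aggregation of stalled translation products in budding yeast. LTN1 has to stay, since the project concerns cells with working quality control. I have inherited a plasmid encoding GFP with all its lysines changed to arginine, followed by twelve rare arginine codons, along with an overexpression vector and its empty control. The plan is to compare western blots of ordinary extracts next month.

What catches my eye is that the carrier is GFP stripped of lysines, which accumulates poorly, perhaps through misfolding. Escaping Ltn1 should give it CAT tails, the alanine-threonine extensions added by Rqc2, but I could easily have no visible aggregates for Hsp104 to reduce.

I need a carrier that stays abundant, so I will use HA-tagged Protein A ZZ. Every lysine becomes a yeast-preferred arginine codon, and the tag and junctions stay lysine-free. A hammerhead ribozyme and in-frame GFP follow without a stop, so ribosomes stall at the cut. Nobody has separated the carrier's contribution from the trigger's, so I will keep both.

I need four versions, with and without lysines, each with and without a stop before the ribozyme. The two stop controls should give similar bands.

Then I will clear at 1,000 g for five minutes, boil in SDS and probe the whole gel, stack included, for HA. Hsp104 can wait until empty-vector cells show a slow aggregate smear, distinct from the tailed monomer, that disappears without RQC2.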